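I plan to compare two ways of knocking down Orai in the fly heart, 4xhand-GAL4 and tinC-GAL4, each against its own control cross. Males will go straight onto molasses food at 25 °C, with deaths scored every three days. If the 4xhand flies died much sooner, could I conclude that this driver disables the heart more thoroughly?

You would be treating two different labels as names for exactly the same cells. A label often takes in additional populations, and a bigger effect may then reflect wider reach. People reprogramming rat fat cells into myelin-forming cells face this with the marker O4, which also appears on incompletely converted cells and flatters weak recipes.

Your broader label is hand. Unlike tinman, it is expressed in the wing hearts, the pumps supplying the wings. Probably for that reason, Orai knockdown with 4xhand-GAL4 damages wings, which may trap flies, and inflates the lifespan deficit roughly 2.5-fold. You could end up declaring the driver with the milder heart defect the stronger one.

Take both wings off every fly on eclosion day, including controls and those that look normal, with equal time under CO₂. Run at least three cohorts of about 30 per genotype, and measure contractility directly. Keep tinC-GAL4 as your cross-check, since it spares the wings. Expect the clipped 4xhand deficit to fall close to the tinC one.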